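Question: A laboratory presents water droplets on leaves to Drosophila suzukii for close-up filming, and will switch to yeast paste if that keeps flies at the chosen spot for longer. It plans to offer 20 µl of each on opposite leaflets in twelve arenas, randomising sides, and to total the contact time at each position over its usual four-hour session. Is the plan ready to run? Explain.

Model answer: A preference for one side of the arena is the obvious concern, but randomisation deals with it.

The treatments differ in physical presence as well as composition. Such comparisons mislead when the whole effect is ascribed to one property, as when a reaction's need for a ubiquitin carrier protein is taken to prove transfer, although an inactive carrier can also support it. Here the paste may well win partly by being a persistent object, since even plain agar holds these flies longer than water does. That would undermine a claim that yeast ingredients attract them.

However, the laboratory makes no such claim. It wants more time on the spot, for whatever reason, and water is the actual alternative. Contact gained through persistence counts fully.

The plan is ready. Compare contact times within arenas, and switch if the paste gives more.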